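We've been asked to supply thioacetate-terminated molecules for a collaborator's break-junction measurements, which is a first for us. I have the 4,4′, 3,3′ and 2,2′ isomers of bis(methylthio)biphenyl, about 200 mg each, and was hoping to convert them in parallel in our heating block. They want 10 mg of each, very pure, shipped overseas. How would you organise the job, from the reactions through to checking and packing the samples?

I'd demethylate with sodium tert-butylthiolate and add acetyl chloride in the same pot. Run the 2,2′ isomer separately, because hot thiolate can expel one of its sulfurs and close the ring to dibenzothiophene, possibly as the main product. Try 25 mg of the 4,4′ isomer first, then run 80 mg each of the 4,4′ and 3,3′ in parallel, leaving enough for a repeat. Allow two weeks, plus one for the 2,2′.

1. Combine each of those two isomers (0.32 mmol) with fresh thiolate (220 mg, 6 equivalents) and dry, degassed DMF (3 mL) under nitrogen in pressure-rated vials. Heat at 150 to 160 °C overnight behind a shield in the hood.
2. Quench an aliquot of each with acetyl chloride and check by NMR and MS. The starting and product methyl singlets lie close together, so look for mass 302, against 274 for half-converted material. If one stalls, add more thiolate or repeat in NMP at 170 °C.
3. Cool in ice, add acetyl chloride (0.25 mL) dropwise under nitrogen and stir for an hour. Pour into ice water, extract and wash with aqueous lithium chloride. Avoid strong base, which cleaves thioacetates, and treat smelly glassware with dilute bleach.
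4. Column promptly with hexane and dichloromethane, then recrystallise any solids. Use distilled solvents and avoid grease. Preparative HPLC is the fallback for oils or close spots.
5. Collect proton and carbon NMR, high-resolution MS and HPLC, aiming above 99%. Expect a carbonyl near 194 ppm. Residual methylthio compounds matter most, since they also bind gold.
6. Dry to constant weight and pack two 5 mg portions of each under argon in amber vials with PTFE-lined caps, keeping a reserve. Ambient courier shipping should be fine, with freezer storage on arrival. Include spectra and safety data sheets, and ask your shipping office early about classification and customs.

For the 2,2′ isomer, try 25 mg near 110 °C. That may still lose sulfur, so check acetylated aliquots early and often before scaling up. Dibenzothiophene has mass 184, which can also be a fragment, so confirm by its deshielded bay protons or TLC against a bought sample. If it dominates, try sodium ethanethiolate at lower temperature, or source the dithiol and acetylate it.

Air also readily closes this dithiol to the cyclic disulfide (mass 216). If that happens, reduce the isolated disulfide with sodium borohydride and reacetylate under nitrogen. This won't rescue dibenzothiophene.

Offer your collaborator a few milligrams of each starting material too, as they make useful anchor group comparisons.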